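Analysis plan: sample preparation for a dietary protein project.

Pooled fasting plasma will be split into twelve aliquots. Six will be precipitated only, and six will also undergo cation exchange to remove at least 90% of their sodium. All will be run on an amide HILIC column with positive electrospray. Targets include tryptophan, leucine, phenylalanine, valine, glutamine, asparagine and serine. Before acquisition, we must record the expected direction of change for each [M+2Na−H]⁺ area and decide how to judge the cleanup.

**Predictions.** We will first place each target relative to the sodium formate signal at m/z 226.95. Glutamine, asparagine and serine are predicted to gain adduct area, provided they elute after sodium. Decreases are predicted only for early, less polar tryptophan, leucine and phenylalanine. Valine may not change.

**Rationale.** A general decrease would be the wrong expectation, because adduct area is roughly proportional to recovery × ionization efficiency × adduct fraction. Behind the sodium peak, suppression probably limits signal more than sodium supply does. Cleanup eases that suppression, and the residue still forms adducts. Support for this account is limited and does not separate polarity from retention, so we will measure the magnitudes ourselves.

**Preparation.** Each 100 µL aliquot will receive 300 µL of cold acetonitrile. Supernatants assigned to cleanup will pass through conditioned 30 mg mixed-mode strong cation exchangers. We will collect the flow-through, a 500 µL methanol eluate and a 500 µL 1:1 methanol and water eluate, with 0.0125% ammonium hydroxide in both eluents. Concentrated ammonium buffer is excluded because it frees bound sodium. The combined fractions will be dried and taken up in 100 µL of 90% acetonitrile, as will the control supernatants.

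**Comparison.** Absolute areas will be compared separately for protonated ions and adducts. Sodium removal will be judged from the cluster signal, and larger adduct peaks will not count as failure.

**Suppression.** Labelled targets will be infused after the column during injections of each preparation and a solvent blank. For every ion, we will plot 100 × (extract signal / blank signal) − 100 over time. A less negative value after cleanup at a target's retention time indicates relief.

**Acceptance.** Because adduct responses can saturate, at least five of eight spiked levels must fall within ±15% of nominal. An extraction blank will screen for plasticizers that suppress early peaks. We will also track losses of arginine, choline and thiamine, which the sorbent retains.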